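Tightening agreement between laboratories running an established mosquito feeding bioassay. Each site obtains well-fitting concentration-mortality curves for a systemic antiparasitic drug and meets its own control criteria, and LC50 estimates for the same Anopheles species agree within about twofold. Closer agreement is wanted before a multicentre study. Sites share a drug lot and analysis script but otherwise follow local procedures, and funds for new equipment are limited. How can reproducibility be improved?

I'd start by harmonising mosquito rearing and blood meal preparation. Twofold agreement is already respectable for this assay, so expect modest gains.

1. Standardise larval density, food ration and adult diet, for example 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose alone. Brief supplementation seems to help control survival, while longer use can raise the ivermectin LC50 in An. dirus, so check against sucrose alone for your drug and species. Ask for actual recipes, since vitamins and antibiotics often go unreported, and track wing length.
2. Use fresh whole blood, with one blood species, anticoagulant and storage limit. Plasma meals can raise or lower ivermectin's lethality, depending on the mosquito species, while controls look normal. Match the solvent concentration, tube type and dilution steps, because lipophilic drugs can be lost to plastic.
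3. Fix age and feeding conditions, such as females aged 5 to 7 days, equal starvation and 30 minutes at 37 °C. Keep only fully engorged females.
4. Hold equal numbers per cup at 27 °C and 70 to 80% humidity, randomise positions, and agree on one scoring day and definition of death.
5. Run a ring trial with coded, centrally prepared dilutions, using six or seven concentrations, about 50 females each and three independent batches. Include locally prepared dilutions to expose preparation errors.

If a gap persists, exchange eggs where permitted and test both colonies at one site to separate strain from procedure. Where colonies really differ, include a reference curve in every run and report relative potency alongside the LC50. Agree on the acceptable spread beforehand, perhaps 1.5-fold if repeatability within sites supports it.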